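A skin immunologist would reasonably take cells with several macrophage markers to be macrophages. In inflamed mouse skin, though, cells bearing the neutrophil marker Ly6G can show those same markers, and their activities get credited to macrophages.

Fly researchers meet this with moody-GAL4, a genetic tool for targeting surface glia. Early in larval life it also reaches deeper glia, whose contributions can be misassigned. Both labels lose their exclusivity in a particular tissue or stage.

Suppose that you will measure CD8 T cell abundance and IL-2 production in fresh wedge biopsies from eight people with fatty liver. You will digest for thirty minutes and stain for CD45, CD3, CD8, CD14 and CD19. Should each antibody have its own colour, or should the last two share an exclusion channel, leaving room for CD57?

The shared channel lets a rule from blood decide identity in liver.

| Setting | Label | Intended cells | Also marked |
|---|---|---|---|
| Skin | Macrophage markers | Macrophages | Ly6G-positive cells |
| Larva | moody-GAL4 | Surface glia | Deeper glia |
| Liver | CD14 | Monocytes | Some CD8 T cells |

Here the marked cells are discarded, so abundance would read low. So could IL-2, because liver T cells that acquire CD14 happen to be strong producers.

Choose separate colours. Exclude CD19, gate live single lymphocytes on CD3 and CD8, and examine CD14 last, against a fluorescence-minus-one control. The positive fraction varies among donors, and some labs see little of it, so determine it in each biopsy. Report abundance and IL-2 for the total and each subset.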